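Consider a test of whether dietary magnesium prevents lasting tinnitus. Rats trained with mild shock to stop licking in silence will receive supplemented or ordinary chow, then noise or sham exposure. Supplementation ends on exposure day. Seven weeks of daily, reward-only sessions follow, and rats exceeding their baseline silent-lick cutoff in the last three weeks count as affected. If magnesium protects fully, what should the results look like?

A direct effect of the supplement on drinking is unlikely to matter, since it ends a month before the scored weeks. Look instead at what separates training from testing: an action that used to be penalised becomes free. Avoidance does not last indefinitely under those conditions, and a pass mark set while it was strong soon becomes too strict.

A fully protected rat will hear silence correctly, discover that licking through it is harmless, and exceed its cutoff anyway. So will the shams. Expect many positives on both diets, with a useful supplement looking ineffective.

For weeks of daily testing, carry the final training shocks through the whole experiment, identically for both diets and for shams. Although this might seem certain to train the symptom away, tinnitus-like licking can persist when punishment is mild and sparse. Give the lowest one-second shock that interrupts spout contact, usually 0.25–0.75 mA. Spare the first two seconds of silence, punish at most half of silent licks, and stop at two shocks per preceding sound band and ten per session. Full protection should then appear as supplemented rats staying within their cutoffs alongside the shams.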